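Dear Mara,

A hasty reader of cell fusion assays might decide that a soluble peptide hardly compensates for the missing end of the receptor CCR5. But schedules suited to the intact receptor understate the rescue, probably because the shortened one engages slowly. A long preincubation with peptide, at its own holding temperature, reveals much more.

Similarly, an artificial membrane blended from lipid and polymer can seem inherently leaky when its support is pretreated with a silicone oil mixture that suits pure lipid. Residual oil possibly disturbs the seal, and plain hexadecane serves both. Each newcomer gets blamed for a procedure devised around its predecessor.

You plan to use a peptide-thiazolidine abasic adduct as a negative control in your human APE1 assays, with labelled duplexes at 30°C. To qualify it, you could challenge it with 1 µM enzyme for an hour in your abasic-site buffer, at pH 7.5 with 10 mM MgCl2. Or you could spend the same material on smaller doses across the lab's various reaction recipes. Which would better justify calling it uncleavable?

The first challenge sounds severe, but it tests a modified substrate only where the unmodified one thrives. Your adduct stands where the shortened receptor and the blend stood, and your buffer is their inherited procedure. It would pass as uncleavable, then spoil a later experiment run under other conditions. Extra waiting alone is a poor remedy here, because the magnesium must change, though we don't know why.

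Take the second route, and include pH 6.8 with 0.1 mM MgCl2, allowing for EDTA in your stocks. There, about 20 nM APE1 saturates incision, although micromolar enzyme barely cuts in your usual buffer. Sample through 40 minutes, since the half-life is around 17, and include an enzyme-free tube. Then repeat with a 3′ label to see the slower, peptide-bearing fragment. Expect to need a lesion-free duplex as your negative control.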